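Glowing cells in a top view of an epithelial culture suggest that a reporter entered the sheet. They may instead be unpolarised cells perched above it, which only a side view distinguishes from true members.

Likewise, bacteria cultured from a mashed lymph node may have come from its capsule or attached vessels. Sections are needed to show entry into the immune tissue. Both measurements lump outside with inside.

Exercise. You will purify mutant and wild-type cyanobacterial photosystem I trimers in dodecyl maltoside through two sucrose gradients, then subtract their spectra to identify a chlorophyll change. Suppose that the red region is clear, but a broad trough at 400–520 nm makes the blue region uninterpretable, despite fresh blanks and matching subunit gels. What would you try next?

Solution. Absorbance also totals a structure and its surroundings, exaggerating what it contains. Integral pigments match the sheet's cells and the node's interior bacteria, while loose carotenoid matches the outsiders. More of it in the wild type would produce your trough and suggest a pigment loss.

Unequal carryover can outlast two gradients, and a spectrometer can't locate it, so try removing it. Dilute both samples twofold in sucrose-free buffer and sediment them side by side through 10–30% sucrose with 0.05% dodecyl maltoside. Compare identically scaled differences from before and after. If the trough goes and the red feature stays, the pigment was loose. If both change, suspect damage or free chlorophyll. Pursue only surviving features as integral changes.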